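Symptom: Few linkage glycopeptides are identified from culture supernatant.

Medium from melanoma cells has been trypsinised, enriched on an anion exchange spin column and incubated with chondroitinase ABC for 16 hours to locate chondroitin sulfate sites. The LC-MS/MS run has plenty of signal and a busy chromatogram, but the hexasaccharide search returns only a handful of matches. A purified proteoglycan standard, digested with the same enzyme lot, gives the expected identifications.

Suspect nucleic acids, which elute from the column with glycosaminoglycans and inhibit chondroitinase. A clean standard cannot reveal this. Your peptides may mostly carry octasaccharides, despite the long incubation. Repeat the search, keeping the hexasaccharides and adding up to four increments of 379.1115 Da to each. To correct the preparation, digest desalted eluate with benzonase and 2 mM MgCl2 at pH 8.0 for two hours at 37 °C. Heat-inactivate and ultrafilter it before the lyase step. Support for this diagnosis is limited, so confirm that remnants shorten relative to an untreated portion.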